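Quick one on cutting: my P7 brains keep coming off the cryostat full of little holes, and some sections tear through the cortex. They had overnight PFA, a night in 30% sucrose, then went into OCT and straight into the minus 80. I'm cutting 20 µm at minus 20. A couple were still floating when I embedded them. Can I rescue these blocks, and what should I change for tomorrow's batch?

The holes are most likely ice crystal damage, from incomplete cryoprotection followed by slow freezing. The floating brains hadn't equilibrated, and OCT freezes slowly in the minus 80.

Existing holes are permanent, but you may get usable sections. Let the blocks equilibrate in the cryostat for 30 minutes, fit a fresh blade, and try 30 to 40 µm. Go warmer, around minus 17, if they shatter, or colder if they bunch up. If tearing persists, thaw one in PBS, return it to sucrose until it sinks, and refreeze. That can improve cutting, though I wouldn't trust it for fine morphology.

For tomorrow's batch, wait until every brain sinks, even if that delays embedding. Use 15% sucrose and then 30% at 4°C, allowing one to two days for the latter. Blot off the sucrose and leave the brains in OCT for 20 to 30 minutes, since a wet surface separates from the block and tears the cortex. Freeze the mould in isopentane chilled on dry ice to about minus 50, or on powdered dry ice if you have none, then store it sealed.

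Cut one test brain before freezing the rest. Tears that stay in line with one spot on the blade point to a nick or a damaged anti-roll plate, while mushy tissue suggests poor fixation.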